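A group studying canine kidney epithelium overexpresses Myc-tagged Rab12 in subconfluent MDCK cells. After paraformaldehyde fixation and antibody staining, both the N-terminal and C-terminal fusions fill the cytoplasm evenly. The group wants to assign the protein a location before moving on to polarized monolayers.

Calling Rab12 exclusively cytosolic could miss a Golgi pool. Fixation captures free and bound molecules together, and abundant free molecules swamp the contrast with either fusion. Crosslinked protein cannot wash out, so removal must come first.

Give unfixed cells 40 µg/mL digitonin for 5 minutes on ice in 110 mM potassium acetate, 20 mM HEPES (pH 7.2) and 2 mm magnesium acetate. Rinse away the cytosol with cold buffer, then fix and stain. Success differs among labs, so check in MDCK cells that soluble GFP leaves while Golgi shape survives.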